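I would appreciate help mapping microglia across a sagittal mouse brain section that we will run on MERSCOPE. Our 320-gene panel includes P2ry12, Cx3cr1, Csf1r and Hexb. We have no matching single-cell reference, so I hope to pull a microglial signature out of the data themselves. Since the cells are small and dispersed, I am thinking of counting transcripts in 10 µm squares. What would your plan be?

Start with 40 µm squares, then extract signatures by independent component analysis. Microglia remain recoverable at that width despite being dispersed. With brain panels like yours, 10 µm squares can give many more components that carry just one gene, whereas you need a recognizable group. The evidence may not extend to every section, so confirm that your markers appear together.

Keep squares with five or more transcripts, run sctransform on the full panel and calculate 100 FastICA components. Give each the sign that makes its largest absolute weight positive, and select those with kurtosis greater than 3. Look for one in which several microglial markers reach a loading z-score of 3, and plot its scores across the section. Annotate the others, drop the uninterpretable ones and cluster on what remains.

This map will not separate individual cells. If you later need finer positions, repeat the same analysis at 20 and 10 µm, and take the finest version with coherent microglial markers and meaningful clusters. For your section-wide map, use 40 µm.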